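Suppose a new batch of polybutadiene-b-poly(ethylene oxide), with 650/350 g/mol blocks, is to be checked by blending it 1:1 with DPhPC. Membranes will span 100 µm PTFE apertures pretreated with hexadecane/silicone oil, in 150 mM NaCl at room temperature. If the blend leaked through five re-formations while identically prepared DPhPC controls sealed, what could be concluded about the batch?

Model answer: The control and sample differ in composition but share a preparation. A successful control shows only that the preparation suits the control. Similarly, standard medium yields embryos from the anthers of some eggplant genotypes, while others look incapable until the medium is changed. Here the oil could condemn good polymer, and re-forming never replaces that oil.

The batch cannot yet be judged. Such hybrids are qualitatively reported to leak with hexadecane/silicone oil and seal with hexadecane alone, whereas DPhPC seals with either. Repeat with a silicone-free chamber and film, using 4% v/v hexadecane in pentane. Compare both compositions under both pretreatments, with several independent membranes each. Excess conductance restricted to the hybrid with silicone would implicate the pretreatment and give no grounds for rejecting the batch.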